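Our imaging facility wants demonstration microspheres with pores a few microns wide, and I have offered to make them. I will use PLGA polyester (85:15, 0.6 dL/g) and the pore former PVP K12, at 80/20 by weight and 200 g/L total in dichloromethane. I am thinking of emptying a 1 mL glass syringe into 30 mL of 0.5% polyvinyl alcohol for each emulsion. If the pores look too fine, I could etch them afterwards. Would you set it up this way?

I would fill the syringe to 0.7 mL. A full one puts the polymer solution at about 3.3% of the water volume, and your blend gives small pores or none from 3% upward. Micron-scale pores form at 2–2.5%, which means 0.6–0.75 mL for your bath. Do not cut back much further, because at 1% the pores are submicron.

Inject the solution and homogenize at 10,000–13,000 rpm for one minute. Let the solvent evaporate overnight at room temperature, freeze-dry, wash out the PVP, and collect the 40–100 µm sieve fraction. These settings work, although they are not necessarily the best possible. When you image the spheres, fracture a few in case a skin covers the pores.

Etching is a poor fallback for the full syringe, since particles made at around 3% remain comparatively dense afterwards. It is useful for opening a good batch further. For that, use 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, then dilute fiftyfold with water. If the facility needs more material, run additional 0.7 mL batches.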